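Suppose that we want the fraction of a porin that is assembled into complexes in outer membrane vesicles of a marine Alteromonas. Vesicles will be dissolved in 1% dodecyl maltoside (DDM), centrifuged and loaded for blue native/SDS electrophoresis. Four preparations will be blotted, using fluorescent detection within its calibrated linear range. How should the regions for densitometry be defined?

Signal saturation is the usual concern, but working within the linear range disposes of it. Less obvious is that the target reaches the gel accompanied by everything it was embedded in. Centrifugation cannot be relied on to remove substances that have been made soluble, and if they broaden the zones in a separation, any boundary drawn between those zones becomes arbitrary.

Here the accompanying material is membrane lipid. Should the assembled porin smear beyond its box, we would count part of it as unassembled and underestimate the fraction, perhaps consistently in all four preparations.

The regions should therefore be chosen only after resolution has been checked. In one Bacteroidetes species, clarified vesicle extracts can smear, possibly owing to lipid, and washing sharpens them. Whether Alteromonas behaves similarly must be tested. Add 1.8 ml of cold native buffer containing 0.5% DDM to 200 µl of dye-free extract, and reduce it to 200 µl on a 100 kDa ultrafilter. Compare equal protein with untreated extract. Look for porin in the filtrate and for new subcomplexes, since either would distort the fraction. If washing gives compact spots without these changes, wash all four preparations alike and draw the boxes around those spots.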